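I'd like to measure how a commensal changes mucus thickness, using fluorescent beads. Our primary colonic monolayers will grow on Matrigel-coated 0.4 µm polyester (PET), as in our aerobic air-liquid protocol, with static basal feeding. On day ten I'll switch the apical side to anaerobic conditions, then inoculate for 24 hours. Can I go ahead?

Your support earned its place in unstressed cultures, and resting conditions can hide what challenged cells depend on. A peptide that unhooks the sodium channel Nav1.8 from its anchor seems inert until neurons are sensitised, probably because anchoring then protects extra surface channels.

For your cells, the challenge is anoxia with bacteria. Sheets that thrive on this membrane in air can then largely die or detach, and you might mistake lost epithelium for mucus degradation.

Change first to 8 µm PET carrying a dried collagen I film; the bigger pores alone prevent confluence. Anchor the film using plasma, 5% aminopropyltriethoxysilane and 1% glutaraldehyde. Gel neutralised 1 mg/mL collagen, dry it at 40 °C for five hours or more, rinse, and add Matrigel. Check whole-membrane coverage after a pilot coculture.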